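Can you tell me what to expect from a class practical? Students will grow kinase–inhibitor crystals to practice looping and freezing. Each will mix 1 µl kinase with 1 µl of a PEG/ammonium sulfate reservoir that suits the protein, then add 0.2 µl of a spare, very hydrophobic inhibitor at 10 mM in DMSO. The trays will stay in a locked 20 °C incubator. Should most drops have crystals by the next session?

Class trays often suffer from handling and temperature swings, but the locked incubator takes care of both.

My hesitation concerns a concentrate that depends on a solvent the final mixture mostly lacks. The solvent disperses on mixing, and its cargo can be left with nothing to keep it dissolved. In your drops, DMSO falls to 9% while the inhibitor is still around 0.9 mM. You may therefore see amorphous solid across the whole class, with nothing to mount and students blaming their pipetting.

I can't say how badly this compound will behave, but solubility in DMSO doesn't stop an inhibitor from precipitating in PEG and salt heavily enough to prevent crystals. Replacing the stock solvent can restore growth, so rehearse with two stocks. Use yours and one made from powder at 10 mM in 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0, a recipe with limited support so far. Add each at 0.2 µl per 2 µl drop, include drops lacking protein or inhibitor to trace any solid, and give the class whichever stock produces crystals.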